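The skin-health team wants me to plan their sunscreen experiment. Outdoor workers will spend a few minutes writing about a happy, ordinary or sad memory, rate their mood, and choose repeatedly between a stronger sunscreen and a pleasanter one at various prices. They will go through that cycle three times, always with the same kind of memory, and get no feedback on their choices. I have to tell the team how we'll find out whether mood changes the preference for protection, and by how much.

My first instinct is to confirm that each writing period moves the ratings and then pool the choices. That would assume that renewing the feeling renews its influence on behavior. In mostly young adults choosing among compound cues without feedback, repeated film clips keep moving ratings while their effect on choices fades, and pooling three blocks loses around a third to a half of the initial effect. Whether memory writing and sunscreen choices behave that way is unsettled, so I'll treat persistence as something to measure.

First, I need the cycle number saved with every choice, and a comparable mix of products and prices in each cycle. Otherwise I could mistake a change of offers for a change in mood's influence.

Next, I'll code the stronger sunscreen as 1 and the other as 0. Happy, ordinary and sad memories become 1, 0 and −1, and the cycles become blocks 0, 1 and 2. My mixed-effects logistic regression will be:

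choice ~ group * block + (1 + block | worker)

This is the step that matters most. The group coefficient gives me the effect after the first memory, and the interaction gives its change per cycle. An interaction opposite in sign to the group coefficient means the initial effect is being eroded.

Then I'll plot the group differences in choices for each cycle, with intervals. Ratings get a separate plot, which answers only whether the writing changed reported mood.

The model won't prevent any fading, so I'll also make the choice plot from the team's pilot before we fix the schedule. Stable differences with tight intervals would justify keeping trials evenly spread. A fall would lead me to pilot putting most critical offers after the first memory against the even version, since that remedy is untested, and to try fresh products if it doesn't help.

I'll send the team an evenly spaced pilot, with the first-cycle effect and its change written in as the two results to report.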